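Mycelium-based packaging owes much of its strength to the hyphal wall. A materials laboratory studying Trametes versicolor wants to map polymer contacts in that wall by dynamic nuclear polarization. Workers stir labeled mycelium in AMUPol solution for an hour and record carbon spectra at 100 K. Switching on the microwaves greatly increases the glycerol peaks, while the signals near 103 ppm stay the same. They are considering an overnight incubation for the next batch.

More incubation is unlikely to help. The enhanced glycerol shows that the radical and microwaves work, while the unchanged sugar signals show that polarization is missing the wall. Its tightly packed, partly water-repellent polymers probably remain beyond the radical's reach however long they soak.

The remedy is to grind the mycelium in the radical solution. Place about 5 mg of washed, moist material in a small mortar with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Work it thoroughly with the pestle for 10–15 minutes, since brief kneading is no substitute. Load about 3 mg into a sapphire rotor and repeat the cold measurement.

At 99–105 ppm, look for a microwave on/off ratio of roughly 30 and a buildup time of 3–5 seconds. Such a gain shortens averaging about 900-fold. These targets rest on little evidence and may differ for Trametes, so test each preparation and regrind if the wall still lags. Because native contacts are the subject here, also compare conventional spectra before and after grinding.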